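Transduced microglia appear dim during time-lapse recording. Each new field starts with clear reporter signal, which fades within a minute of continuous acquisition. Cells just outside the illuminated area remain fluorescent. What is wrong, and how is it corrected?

This is photobleaching, since only the illuminated cells fade. The correction is to deliver less light.

Replace continuous acquisition with one frame every 15 to 30 seconds for motility, or every 2 to 5 seconds for organelles, with illumination off between frames. Start at a quarter of the present intensity and 50 to 100 ms exposures, take fewer z-planes, and focus using transmitted light.

Recover signal with a high-NA objective, 2 × 2 binning or a wider pinhole, and reduce background with phenol red-free imaging medium. If it remains too dim, use a brighter, more photostable reporter such as mStayGold.

Test a full-length recording, aiming for under 10 to 20% signal loss. Rounding, blebbing or stalled movement indicates phototoxicity and calls for still less light.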